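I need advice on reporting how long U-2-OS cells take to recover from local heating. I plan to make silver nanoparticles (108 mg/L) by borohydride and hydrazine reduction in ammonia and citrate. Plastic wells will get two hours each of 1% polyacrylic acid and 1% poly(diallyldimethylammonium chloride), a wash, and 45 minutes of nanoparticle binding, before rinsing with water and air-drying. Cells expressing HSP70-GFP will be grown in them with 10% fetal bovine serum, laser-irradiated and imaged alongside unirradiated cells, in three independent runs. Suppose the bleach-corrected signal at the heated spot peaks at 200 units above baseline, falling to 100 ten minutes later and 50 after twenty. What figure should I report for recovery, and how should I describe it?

Looking at the numbers, I see the excess signal halve from 200 to 100 in ten minutes, then halve again to 50 in the next ten. That is consistent with a single exponential returning towards baseline, with a rate constant of about 0.069 per minute and a time constant of about 14 minutes. There is no sharp finishing point, so a half-time is the natural summary.

Could the coating distort it? Silver can release ions, and the reducing agents and cationic polymer can harm cells. However, soluble residues should largely leave with the rinses, the polymer is a thin adsorbed layer, and chloride and serum limit free silver. Stress would have to be substantial enough to alter chaperone handling, which seems unlikely if the unirradiated cells in these wells remain spread with a steady, diffuse signal. I would simply state the substrate alongside the result.

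I also ask myself what is recovering. The measurement follows HSP70-GFP accumulated at the spot, and bleaching has already been accounted for. Its decline is a reasonable indicator that local damage is being resolved, but it does not time the recovery of every cell function or the residence of a single chaperone molecule. That affects the wording without changing the number.

I would report a recovery half-time of about 10 minutes, measured from the peak, and write: "After local heating, the bleach-corrected HSP70-GFP signal above baseline declined with a half-time of approximately 10 minutes, reaching 25% of its peak after 20 minutes." I would add the variation in fitted half-times across the three runs and the delay from irradiation to peak. I would not call twenty minutes full recovery, since 90% recovery would take about 33 minutes, and even that is an extrapolation.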